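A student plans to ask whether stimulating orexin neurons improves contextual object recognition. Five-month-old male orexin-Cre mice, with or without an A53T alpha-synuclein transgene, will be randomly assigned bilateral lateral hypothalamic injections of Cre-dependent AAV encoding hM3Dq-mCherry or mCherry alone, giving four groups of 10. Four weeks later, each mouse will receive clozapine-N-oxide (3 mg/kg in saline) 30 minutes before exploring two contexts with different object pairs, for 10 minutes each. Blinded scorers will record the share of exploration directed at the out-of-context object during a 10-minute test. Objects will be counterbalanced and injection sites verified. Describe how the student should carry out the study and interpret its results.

The student should run the study as planned and compare hM3Dq with mCherry mice within each genotype. A higher share of exploration directed at the out-of-context object in hM3Dq mice would indicate that stimulating orexin neurons improves contextual object recognition.

Mice should be habituated to handling, tested at a consistent time of day, and given contexts and objects in counterbalanced order. Exclusion rules for missed injections and minimal exploration should be fixed beforehand. Each mouse's score is its time at the out-of-context object divided by its time at both objects, with 50% representing chance. A two-way ANOVA should test virus, genotype and their interaction, with confidence intervals for the planned comparisons.

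Clozapine-N-oxide can convert to clozapine, which might itself alter behaviour. However, all four groups receive the same dose, so that effect is shared and would not explain a difference between viruses. Surgery and viral expression are matched in the same way, and scoring a proportion allows for differences in total exploration.

If A53T controls score below non-transgenic controls and hM3Dq raises their scores, stimulation has reduced the deficit. Similar gains in both genotypes would indicate general enhancement, whereas claiming a greater benefit in A53T mice requires a significant interaction. With ten mice per group, a null result would leave modest benefits possible. Any improvement should be described as the effect of stimulation begun before learning.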